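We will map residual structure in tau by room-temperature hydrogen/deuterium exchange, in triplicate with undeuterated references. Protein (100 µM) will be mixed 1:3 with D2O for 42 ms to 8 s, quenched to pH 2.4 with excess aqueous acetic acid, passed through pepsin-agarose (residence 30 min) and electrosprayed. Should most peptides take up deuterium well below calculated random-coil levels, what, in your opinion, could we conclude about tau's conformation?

Suppose tau were reported as extensively protected and later proved to be largely unprotected. Triplicates would have agreed and undeuterated references would have given correct starting masses, yet neither measures label lost after the quench.

That loss is very likely here. The peptides spend 30 minutes in mostly protiated solvent, with no cooling specified. Quenching to pH 2.4 slows exchange without stopping it, and at room temperature typical amide half-lives are roughly several to ten minutes. Digestion therefore spans several half-lives and could remove most of the label, by amounts that depend on sequence. Even a chilled column would lose an appreciable fraction. In addition, 1:3 mixing caps deuteration at 75%, which the calculation must include, although that correction is simple.

A completely unprotected chain would thus also fall well below calculated random-coil uptake, so the result would not establish residual structure. Digestion should be shortened to a minute or two and the downstream path kept near 0°C. Tau fully exchanged in the same 75% D2O should then pass through the identical workflow to give each peptide's recovery. Only uptake that remains slower than random-coil kinetics after this correction would indicate protection.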